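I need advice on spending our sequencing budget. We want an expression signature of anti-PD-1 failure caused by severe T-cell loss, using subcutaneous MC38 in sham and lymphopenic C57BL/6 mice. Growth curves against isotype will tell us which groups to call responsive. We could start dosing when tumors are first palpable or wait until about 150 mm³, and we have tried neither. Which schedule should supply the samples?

Most people would choose early dosing to secure a response. But very small MC38 tumors can respond despite severe lymphopenia, leaving you no failure to profile. Later dosing may fail in shams too, in which case you cannot attribute the failure to T-cell loss.

Experience with larger tumors varies among labs, so first test several sizes against isotype in intact mice, including just palpable and 100–200 mm³, at one site. Compare hosts at the largest size that responds. Use that schedule if it reliably separates them, and try a harder setting if it does not.

If advanced tumors resist in controls, treat new cohorts at 100–150 mm³ with 12 Gy locally and 4 mg/kg intraperitoneal cisplatin. Give 10 mg/kg antibody or isotype intraperitoneally 2, 5 and 8 days later. This can leave shams benefiting while lymphopenic mice do not, though your signature would then apply only after chemoradiotherapy.

Hold the sequencing until shams clearly benefit and the host × treatment × time interaction supports a weaker response in lymphopenic mice.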